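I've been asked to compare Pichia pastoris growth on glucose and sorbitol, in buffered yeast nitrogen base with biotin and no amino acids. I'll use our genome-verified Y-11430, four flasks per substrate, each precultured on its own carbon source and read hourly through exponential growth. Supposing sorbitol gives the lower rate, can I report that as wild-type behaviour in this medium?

The obvious worry is a lag after switching substrates, but the matched precultures dispose of that.

What makes me pause is trusting one stock as normal, since unrecorded mutations can masquerade as experimental effects. A virus and its supposedly matched control, for example, can differ far from the gene under study and so distort its apparent role.

For that to happen here, my stock would have to carry such changes. X-33 does, despite being sold as wild type: it has a defective His4 (C557G) and over 70 other mutations from GS115. Slow histidine synthesis could mask a difference between substrates, so with that strain I'd supplement both preculture and culture.

But mine is Y-11430, or CBS7435, the ancestor from before the mutagenesis, and its sequence has been verified. Its HIS4 is intact. I'll run the flasks without histidine as planned, and report a lower sorbitol rate as a wild-type result.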